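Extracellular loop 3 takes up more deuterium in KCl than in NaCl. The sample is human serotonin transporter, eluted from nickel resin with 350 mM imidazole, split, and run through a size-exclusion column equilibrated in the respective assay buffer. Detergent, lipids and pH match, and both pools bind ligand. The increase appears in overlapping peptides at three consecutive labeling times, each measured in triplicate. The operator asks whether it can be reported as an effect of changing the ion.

Yes, provided it exceeds replicate error. Such an increase is ambiguous when nickel eluate is merely diluted into the two salts, because residual imidazole can raise exchange in potassium while leaving the sodium state nearly unchanged. Here, each portion went through size exclusion into its own assay buffer. That step removed the imidazole, so add-back controls are unnecessary and the ordinary two-state analysis applies.

For each peptide and labeling time, subtract mean uptake in sodium from mean uptake in potassium. For independent triplicates, the standard error of this difference is √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations in the two salts. Apply a significance threshold derived from your own replicates. Such thresholds often fall around 0.3–0.5 deuterons. Inspect the spectra as usual to confirm the assignments, and check that the overlapping peptides pass at neighboring times.

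If they do, report that replacing sodium with potassium increases exchange in loop 3, consistent with greater local flexibility in the detergent-solubilized transporter.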